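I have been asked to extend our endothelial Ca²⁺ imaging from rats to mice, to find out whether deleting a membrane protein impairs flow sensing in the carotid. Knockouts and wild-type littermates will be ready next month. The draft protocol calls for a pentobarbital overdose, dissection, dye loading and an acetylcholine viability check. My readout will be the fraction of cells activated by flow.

I need wild-type arteries that can actually respond, which makes me question that overdose. In rat carotids, Pentoject can wipe out nearly the whole flow response, whereas Euthatal preserves it. Washing does not help, and acetylcholine still works, so our viability check would tell me nothing about this.

Whether mice are affected is not established. I will therefore use CO₂ for both genotypes. Should pentobarbital prove necessary, I will first kill a few wild-type mice by each method and adopt our particular product only if their responses to flow itself agree.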